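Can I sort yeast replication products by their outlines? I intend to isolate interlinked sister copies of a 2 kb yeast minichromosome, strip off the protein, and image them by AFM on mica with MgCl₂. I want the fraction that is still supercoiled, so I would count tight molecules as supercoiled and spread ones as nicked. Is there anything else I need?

Your rings are linked, which matters with magnesium deposition. Small right-handed Xer catenanes can spread out more when negatively supercoiled than when nicked. For yeast dimers that is a risk to check.

Nick half of a supercoiled dimer preparation and mock-treat the remainder. Clean both alike, confirm them on a gel, and deposit them identically. Blindly score about 100 molecules of each over three depositions, counting untraceable ones too. Keep your sorting rule if the supercoiled sample is clearly tighter. Otherwise, measure your fraction on a gel with standards.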